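In mice, optogenetically silencing somatostatin interneurons in the dentate gyrus or CA1 during shocks leaves a fear association that emerges when those cells are silenced again. Even in a novel context, mice freeze modestly and reversibly under light, typically about 15% of the time (half that in some setups), versus under 5% in fluorophore-only controls. The usual approach reads low laser-off freezing as failed memory formation, which risks missing a stored association.

**Does this mean the contextual memory is only hidden?**

That is possible but unproven. Dentate silencing evokes freezing because it was paired with shock, but the silencing could itself become a cue, like a tone, even if contextual memory fails to form. CA1 silencing during shocks reportedly lowers laser-off recall, whereas dentate silencing, in at least one setup, leaves no detectable deficit.

**How should I test?**

By default, repeat the silencing in both the training context and a novel one, in counterbalanced order. A workable recipe starts about 24 hours after training, using the training fibers, wavelength and power (10 mW at the tip). Run 5 minutes off, 3 minutes on and 2 minutes off. Score the last 2 minutes before the light as baseline, since earlier freezing could hide a small rise.

Use the first 3 minutes in the training context to measure laser-off recall. That context can also reveal the effect: mice freeze far more under light if dentate silencing coincided with shocks than if it came a minute later. However, natural recall there can mask a rise, and silencing can disrupt recall.

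Include fluorophore-only mice, opsin mice shocked without light, and a pre-training test of 3 minutes off and 3 minutes on.

**Does this apply to other manipulations?**

Repeating shock-paired stimulation of inhibitory nucleus incertus cells also evokes novel-context freezing, but repeating dentate parvalbumin silencing does not. At least one other manipulation, rhythmic cortical stimulation, evokes freezing only in the training context. The somatostatin effect is unproven with shocks below 2 mA or beyond two days, so test both contexts there too.

**What should I conclude?**

Results differ between labs, so check your own mice with these tests when laser-off recall is low. If light reversibly raises freezing in either context, and only in opsin mice trained with light, report a stored fear association without claiming that it includes the context. A rise only in the training context suggests that retrieval needs both the manipulated state and the context. If neither context shows a rise, verify that the manipulation worked and controls learned, then report the result as consistent with impaired formation or consolidation.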